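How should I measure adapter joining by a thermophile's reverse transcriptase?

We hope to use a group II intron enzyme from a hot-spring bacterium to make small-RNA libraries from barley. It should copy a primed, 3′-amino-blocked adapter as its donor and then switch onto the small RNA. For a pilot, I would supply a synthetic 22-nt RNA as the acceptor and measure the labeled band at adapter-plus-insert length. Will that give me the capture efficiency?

Run a reaction without the small RNA next to your pilot, and compare the lanes at adapter-plus-insert length. The related Ll.LtrB enzyme can switch onto the end or interior of a second donor even when it is amino-blocked, so a band of the right size can include cDNAs with no insert. Whether your enzyme and adapter behave that way remains to be seen, and this lane is how you check.

If it shows product, excise the band from the complete reaction and amplify, clone and sequence it. Align reads to the primer, the small RNA and the entire adapter. For efficiency, try scaling the band's intensity by the fraction of reads with an adapter-to-insert junction.

Is this guaranteed to give the right efficiency? It isn't. Sequencing identifies the molecules you recover, but PCR and cloning may change their proportions, so the scaled value could be high or low.

With negligible signal in the control, use the band intensity. With appreciable signal, sequence before committing your barley samples, and meanwhile quote the intensity as the most that capture could be.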